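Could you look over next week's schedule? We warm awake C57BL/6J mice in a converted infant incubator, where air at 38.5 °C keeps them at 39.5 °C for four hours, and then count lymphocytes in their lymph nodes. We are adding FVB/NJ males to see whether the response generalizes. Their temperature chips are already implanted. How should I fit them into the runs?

Most people would keep 38.5 °C, or drop a degree for safety. Either could overheat the newcomers, because strains can need air temperatures about 5 °C apart. C58/J mice hold 39.5 °C at just 33.5 °C and pass 40 °C at your setting, although they rest cooler than C57BL/6J. Those figures come from one laboratory and cannot predict FVB/NJ, so book a separate pilot.

Put two or three FVB/NJ males in at about 33.5 °C. Scan them every five minutes until stable, then at least every twenty. Add 0.5–1 °C only when they have levelled off below target, and turn the incubator down if the warmest nears 40 °C. Take out and cool any mouse that reaches 40.5 °C or looks distressed, having agreed these limits with your veterinarian.

Keep the setting that holds every animal at 39–40 °C for the session, and cool gradually afterwards. Then run each strain at its own setting and report both, so that your lymphocyte counts come from equally warm mice.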